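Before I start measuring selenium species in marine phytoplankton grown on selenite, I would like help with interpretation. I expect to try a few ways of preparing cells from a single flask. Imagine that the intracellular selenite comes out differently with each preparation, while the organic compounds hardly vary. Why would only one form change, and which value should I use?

Extract selenite falls with repeated isotonic washing and falls further with phosphate, while organic selenium mostly stays. The lost portion is probably, though not certainly, carried on or between cells.

Centrifuge your cells through three cold isotonic washes, each containing 25 mM phosphate. This works for stationary *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* at 100 µg Se/L. With other cultures, first confirm on split samples that only selenite drops. Replace "intracellular" with "putative, wash-resistant", and give the plain-wash figure alongside the phosphate one.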